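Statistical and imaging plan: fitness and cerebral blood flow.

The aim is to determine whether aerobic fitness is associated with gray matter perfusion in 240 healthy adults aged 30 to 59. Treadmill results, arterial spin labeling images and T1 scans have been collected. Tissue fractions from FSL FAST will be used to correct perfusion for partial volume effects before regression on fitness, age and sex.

A quick analysis using MNI-initialized FAST could underestimate gray matter fractions and so distort the corrected perfusion values. Cohort priors averaged from those segmentations would carry part of the same error. We will therefore segment in two passes.

The first will use no priors and will run on native-space, bias-corrected, extracted brains, with outputs reviewed for systematic mislabeling. Scans in each age decade will be scaled to equal gray matter intensity, rigidly aligned to MNI and averaged. Coarse-to-fine nonlinear registration and averaging will continue until the root mean square template change stops falling. First-pass partial volume maps will then be warped and averaged per tissue.

The second pass will use these age-matched priors, registered to each participant, for both initialization and final classification (`-A`, `-a` and `-P`). Its fractions will feed the perfusion correction.

Because direct support is sparse above age 40, we will compare held-out scans with manual gray and white matter labels using Dice overlap and signed volume differences. Regressions repeated with prior-free and MNI-seeded fractions will be reported as sensitivity analyses, which cannot establish accuracy.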